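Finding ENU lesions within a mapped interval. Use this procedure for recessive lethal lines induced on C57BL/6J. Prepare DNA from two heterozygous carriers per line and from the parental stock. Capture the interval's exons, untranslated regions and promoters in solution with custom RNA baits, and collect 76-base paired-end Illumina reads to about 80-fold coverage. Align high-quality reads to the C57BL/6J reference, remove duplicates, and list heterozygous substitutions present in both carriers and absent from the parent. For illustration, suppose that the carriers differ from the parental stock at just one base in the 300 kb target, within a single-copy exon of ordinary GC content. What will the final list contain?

The subtraction assumes that carriers and parent differ only by induced mutations. In a mapping cross, a carrier's other chromosome could come from another strain and contribute many heterozygous variants that the parent would not remove. Here, however, the carriers are stipulated to differ at just one base, so that source is excluded. Fixed differences between the colony and the reference occur in all three samples and drop out.

The mutant allele also differs from the normal one in mismatching both the baits and the alignment reference, a bias that the parental sample cannot cancel. Its size is small, though. One mismatch barely weakens capture by an RNA bait typically about 120 bases long, and a 76-base read with one substitution aligns readily to single-copy sequence. At 80-fold coverage, roughly 35 to 40 reads should carry the mutation. Even if duplicate removal and uneven capture halved the depth, the call would be secure. The mutant fraction would have to fall from nearly 50% to roughly 20% or less to be threatened, and ordinary GC content gives no reason to expect poor local coverage either.

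False entries would require an error to appear at a heterozygous frequency in both carriers while being absent from the parent. Random errors of around 1% or less will essentially never do this. Systematic alignment errors can recur, but the parent has the same surrounding sequence and undergoes the same procedure, so these should cancel wherever it is adequately covered.

The final list should therefore contain one entry: the true exonic substitution, heterozygous in both carriers with close to half the reads supporting it, and absent from the parental stock. It is the candidate lesion, with its responsibility for the lethality to be established genetically.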